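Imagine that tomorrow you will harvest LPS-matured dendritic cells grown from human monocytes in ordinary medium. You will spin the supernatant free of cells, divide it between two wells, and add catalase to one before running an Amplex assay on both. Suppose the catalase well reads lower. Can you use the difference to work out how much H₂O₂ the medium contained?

Rush to convert the raw fluorescence, and you will count background as peroxide. The difference is exactly what you want.

Now, when monocytes grow in catalase for a week and mature with LPS, their internal oxidant signal rises as medium peroxide falls, and explaining their behavior takes both readings. But look at where our enzyme goes: into harvested liquid, with no cells to respond. The lost signal is simply peroxide destroyed. So subtract the catalase well, convert with your blank-corrected H₂O₂ standard curve, and report the medium concentration.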